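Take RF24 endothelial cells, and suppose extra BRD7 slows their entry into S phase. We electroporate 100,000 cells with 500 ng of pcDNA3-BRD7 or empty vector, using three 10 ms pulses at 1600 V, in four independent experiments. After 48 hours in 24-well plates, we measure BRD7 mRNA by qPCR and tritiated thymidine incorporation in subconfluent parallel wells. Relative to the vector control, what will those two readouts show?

We will see much more BRD7 mRNA and less thymidine incorporation in the pcDNA3-BRD7 cells than in the vector controls. The mRNA rise will probably be tenfold or more, as a rough estimate, while the fall in incorporation will be far more modest.

The transcript rises because each successfully transfected cell receives many plasmid copies, each driving BRD7 from the strong CMV promoter, and expression is still high at 48 hours. We might wonder whether the pulses or the incoming DNA shift the cells' own BRD7 expression and so move our baseline. However, both groups receive the same pulses and the same mass of DNA, so any such shift is shared. It would also be small beside the plasmid's output, and could at most nudge the fold change we calculate.

Incorporation falls because thymidine is taken into DNA during S phase. If extra BRD7 delays entry, fewer cells are replicating their DNA during the labelling period, and we recover fewer counts per well. Our wells are subconfluent, so the controls are free to cycle and contact inhibition will not conceal the difference. Cells that took up no plasmid keep dividing normally, which means the size of the drop depends on transfection efficiency as well as on the strength of the delay.

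Expressing each of our four experiments relative to its own vector control, we expect BRD7 mRNA well above 1 and thymidine incorporation below 1.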